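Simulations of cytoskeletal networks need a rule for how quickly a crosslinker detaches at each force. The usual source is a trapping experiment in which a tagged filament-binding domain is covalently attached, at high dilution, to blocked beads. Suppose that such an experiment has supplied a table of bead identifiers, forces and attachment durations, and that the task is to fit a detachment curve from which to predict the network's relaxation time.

First remove lifetimes from beads with fewer than two loaded events, and count those beads as tested but not active. Despite covalent coupling and blocking, a bead may bind just once, probably because force plucks adsorbed protein from its coating. Including it exaggerates activity and may make the simulated network relax too quickly.

Support for this filter is qualitative, so validate it on ligand-free beads incubated with the whole fusion protein and otherwise handled identically. Strengthen the washes or the threshold until these almost never qualify. Do not apply it when pulling irreversibly changes the protein or rebinding is unobservably slow.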